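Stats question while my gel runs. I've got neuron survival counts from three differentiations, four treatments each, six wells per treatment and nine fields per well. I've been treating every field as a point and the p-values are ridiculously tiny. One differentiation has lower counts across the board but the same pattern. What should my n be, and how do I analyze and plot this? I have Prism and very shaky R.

Your n is 3, the independent differentiations. Fields and wells are subsamples, so counting them makes your p-values far too small. Prism can handle this.

- Average fields within wells, then wells within treatments, giving 12 values.
- Log-transform these, since the low differentiation probably differs proportionally.
- Enter three rows (differentiations) and four columns (treatments) in a Column table. Run repeated-measures one-way ANOVA, assuming sphericity, with Dunnett's test against control. Matching accounts for the low differentiation, so keep it.
- Plot the 12 means, colored and connected by differentiation, and report back-transformed ratios with 95% confidence intervals.

Avoid testing data normalized to 100%, which erases the control's variance. If you need more precision, extra differentiations will help more than extra wells.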